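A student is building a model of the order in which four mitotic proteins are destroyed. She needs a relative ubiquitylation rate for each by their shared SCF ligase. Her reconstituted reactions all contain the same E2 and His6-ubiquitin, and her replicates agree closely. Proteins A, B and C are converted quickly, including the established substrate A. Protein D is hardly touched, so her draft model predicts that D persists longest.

**1. The usual approach is to enter these rates directly into the model. What is wrong with that?**

The His6 tag can sharply slow modification of one substrate without affecting others. D's predicted persistence could therefore come from the reagent. Neither close replicates nor success with A would expose this, and normalising to A would not cancel it.

**2. Which experiment should come first?**

She should assay D and A with equal concentrations of tagged and untagged ubiquitin, holding everything else fixed. Improvement in D alone shows bias. Similar improvement in both suggests a general tag or stock defect. No improvement directs her to E2 choice, folding, binding or priming.

**3. Which numbers belong in the model?**

She needs initial ligase-dependent rates for all four proteins with untagged ubiquitin. These are the early slopes of 1 − U(t)/U(0), where U is the unsaturated, unmodified band on a substrate blot. The tag effect is too sparsely documented to correct by calculation, and the predicted order must still be tested in cells.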